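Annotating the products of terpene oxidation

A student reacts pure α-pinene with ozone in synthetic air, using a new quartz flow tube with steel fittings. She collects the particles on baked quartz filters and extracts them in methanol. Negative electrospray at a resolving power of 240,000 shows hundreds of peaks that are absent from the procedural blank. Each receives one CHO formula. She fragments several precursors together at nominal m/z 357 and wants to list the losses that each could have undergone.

The choice of elements should follow from the history of the sample. In material of unknown origin, such as a soil extract, a smooth peak can conceal ions containing phosphorus, chlorine or fluorine. Accepting only losses that fit the assigned formula then removes the evidence for them, so measured mass differences should first be compared with a broader list.

These particles, however, formed from a hydrocarbon and ozone in clean apparatus. Nothing supplied the additional elements, and the blank accounts for background ions. The CHO restriction reflects the chemistry, and ordinary subformula annotation is appropriate.

The student should recalibrate, assign CHO formulas to the fragments, and pair each fragment with every precursor that has at least as many atoms of each element. Subtracting the formulas gives the candidate losses, such as H₂O at 18.0106 Da and CO₂ at 43.9898 Da. A fragment that fits several precursors should be listed under all of them, with its parentage left open. Each formula may still represent several isomers.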